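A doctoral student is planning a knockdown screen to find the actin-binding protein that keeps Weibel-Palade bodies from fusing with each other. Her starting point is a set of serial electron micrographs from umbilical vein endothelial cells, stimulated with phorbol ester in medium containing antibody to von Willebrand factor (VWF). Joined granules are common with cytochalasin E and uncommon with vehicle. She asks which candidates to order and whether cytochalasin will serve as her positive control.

Question 1. Do her images justify searching for an actin barrier?

Answer. They do not yet. Cytochalasin alone keeps fused granules open for minutes without making cumulative fusion more frequent. The large increase needs the cargo-trapping antibody as well. Since antibody alone changes little, her vehicle group hides the problem, and her screen could simply select knockdowns that slow VWF release.

Question 2. What should she do before ordering anything?

Answer. She should stimulate drug and vehicle cultures both with and without antibody, then fix and gold-label external VWF without permeabilising. In each group she scores the fraction of fused granules touching another granule. The interaction is (drug minus vehicle with antibody) minus (drug minus vehicle without). Cytochalasin is a valid positive control only if the antibody-free difference holds up.

Question 3. If that difference vanishes, where should she look?

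Answer. She should examine clathrin-mediated retrieval, which trapped cargo probably stalls. This model is not proven, so she should test it with 25 µM Dynasore given 15 minutes beforehand and, separately, AP-2 depletion, confirming blocked transferrin uptake. Both should raise cumulative fusion. She must compare fractions, because AP-2 depletion also increases granule number.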